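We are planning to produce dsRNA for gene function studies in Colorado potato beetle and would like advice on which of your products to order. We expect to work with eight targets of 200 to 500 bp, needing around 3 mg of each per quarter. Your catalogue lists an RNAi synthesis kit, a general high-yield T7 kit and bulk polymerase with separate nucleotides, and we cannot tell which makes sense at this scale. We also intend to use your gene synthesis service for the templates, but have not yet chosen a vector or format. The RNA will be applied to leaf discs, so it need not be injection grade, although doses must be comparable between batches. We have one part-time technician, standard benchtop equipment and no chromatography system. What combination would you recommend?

I'd order bulk polymerase with separate nucleotides, plus one small high-yield kit as a benchmark. At a planning yield of 2 to 3 mg of purified dsRNA per mL, you need 8 to 12 mL of reaction per quarter, or 400 to 600 standard kit reactions. The high-yield kit alone is the better choice if technician time outweighs cost, while RNAi kits suit small screens.

1. Order sequence-verified inserts in a standard high-copy vector without T7 promoters. Specify two outward-facing T7 promoters about 225 bp apart, each followed by its own target copy and three terminators. The copies must be direct repeats, so confirm these can be synthesized. Inward-facing promoters added by tailed PCR are simpler but can yield severalfold less, probably because polymerases collide. The gain may vary, so compare both on one target first. Include a GFP control, and budget reagents for it.
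2. Add pyrophosphatase, RNase inhibitor, DNase I, RNase T1 and transcription buffer, requesting single lots for the year.
3. Pilot each target at 50 µL with about 30 ng/µL backbone-linearized template, 5 to 7.5 mM each NTP and 25 to 40 mM magnesium, for four hours at 37 °C. Then scale to 1 to 1.5 mL.
4. Anneal from 75 °C, digest with both nucleases, precipitate with 2.5 M LiCl and wash twice with 70% ethanol. Check recovery of the shortest products, and use ammonium acetate and ethanol if it is poor.
5. Compare each batch with a frozen reference by absorbance and gel dilution series, since leftover nucleotides inflate absorbance.

Test potency before scaling up, as this beetle is very sensitive to dsRNA and you may need much less.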